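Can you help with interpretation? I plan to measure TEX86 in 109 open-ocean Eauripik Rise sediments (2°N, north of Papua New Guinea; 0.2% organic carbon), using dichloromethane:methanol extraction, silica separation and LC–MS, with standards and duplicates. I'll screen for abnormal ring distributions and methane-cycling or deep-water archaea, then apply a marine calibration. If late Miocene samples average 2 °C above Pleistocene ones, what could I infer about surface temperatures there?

Let's follow one lipid molecule. An ammonia-oxidising archaeon builds it in the upper ocean, with more rings when the water is warmer. Once the cell dies, that ring count cannot readjust, so sinking through cold water doesn't reset it. On the seabed, oxygen destroys many of its neighbours, but the TEX86 lipids degrade at broadly similar rates. Solvent extraction and silica then leave its rings intact, so we measure essentially what the cell made.

Could our molecule have come from soil instead? New Guinea's rivers carry plenty, but we are hundreds of kilometres offshore. If soil lipids carried an apparent temperature roughly 10 °C different from marine ones, their share would have to change by roughly 20 percentage points between epochs to create our whole signal. That is unlikely here, and the ring screen offers some protection. We can also get the BIT index from the same runs, remembering that oxidation and branched lipids made in the sediment can raise it in such organic-poor material without much soil input.

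Now, where did our cell live? It was probably somewhat below the surface, so a deeper thermocline could warm its habitat more than the surface itself. Our screen addresses deep-water contributors but cannot exclude modest shifts within the upper ocean. Together with the calibration's weaker constraint at warm-pool temperatures, that makes the size of the change less certain than its direction. Any constant offset cancels between epochs.

If the samples pass screening, we can reasonably infer that late Miocene surface waters here were warmer than Pleistocene ones, by about 2 °C on the chosen calibration. We should report that as a local, long-term average, assuming a similar relationship between habitat and surface temperature, and show how it varies between calibrations. Soil input is unlikely to overturn it.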